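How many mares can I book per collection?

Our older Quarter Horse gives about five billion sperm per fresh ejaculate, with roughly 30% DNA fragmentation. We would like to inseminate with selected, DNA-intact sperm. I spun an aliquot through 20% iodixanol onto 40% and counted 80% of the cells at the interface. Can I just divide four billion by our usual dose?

**Best answer:** No, because that four billion includes dead and fragmented sperm. A 40% layer holds them up along with the sound ones, so your count says little about the usable supply.

Get a new yield figure with the cut at 30% iodixanol (1.163 g/ml), through which damaged cells tend to sink. Mix semen with equal warm extender, then mix that with equal 60% stock. Stack 2 ml each of 40%, this mixture and 20%, from the bottom up. Give it 20 minutes at 1,000 × g at room temperature, discard the surface band, and count only the 20%/30% interface. Confirm its fragmentation and motility too.

Divide the sperm collected by the sperm loaded, then multiply by the number you can actually process. With a horse like yours, budget for about a fifth, or around one billion even if you processed everything. Ask your vet about low-dose deep intrauterine insemination.

Book cautiously. Experience covers few stallions, and neither scaling up to a full collection nor pregnancy rates have been tested.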